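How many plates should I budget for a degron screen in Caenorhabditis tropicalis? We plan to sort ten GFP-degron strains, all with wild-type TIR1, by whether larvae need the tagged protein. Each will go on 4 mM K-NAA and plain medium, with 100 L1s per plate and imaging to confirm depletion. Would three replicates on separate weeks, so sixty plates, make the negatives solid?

All your replicates share one trigger for degradation, and one indirect sign that it has done enough. Repetition reveals chance variation. If an outcome is peculiar to the trigger, it just comes back each week looking more convincing.

In C. elegans, a strain can lose its GFP and reach adulthood on K-NAA, yet arrest on IAA. Neither auxin wins consistently, imaging doesn't predict the winner, and the reason is unknown. I wouldn't assume that this carries over to your species, but it's close enough to check. Otherwise, three tidy replicates could put an essential protein in your dispensable pile.

Budget for each auxin separately: 4 mM IAA, matched ethanol (1% from a 400 mM stock), 4 mM K-NAA and plain medium. Add the TIR1-only parent, since you need to know that C. tropicalis tolerates both. Eleven strains, four conditions and three replicates make 132 plates, scored daily to day four. If that's too many, screen on K-NAA first and reserve a second round to retest every negative or weak result on IAA with its controls. Don't classify any strain as negative until it shows depletion and normal growth on both.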